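A spectroscopist would naturally assume that a neural network which scores well on synthetic dye mixtures will handle real ones. Yet with similar dyes it can fail badly, probably by trusting tiny spectral differences that real mixtures don't reproduce. The synthetic test is built like the training data, so it cannot object.

Cell biologists meet something similar when timing protein export by releasing tethered cargo with biotin. Long starvation can delay this reporter while other assays look normal, possibly by slowing release. More cargoes on that tether cannot settle it. In both cases, the confirmation inherits the weakness of the original.

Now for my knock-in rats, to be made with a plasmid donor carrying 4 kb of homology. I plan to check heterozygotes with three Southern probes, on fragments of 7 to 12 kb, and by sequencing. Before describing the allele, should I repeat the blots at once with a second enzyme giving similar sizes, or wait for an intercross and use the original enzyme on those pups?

The second enzyme is my extra cargo on the same tether. It examines roughly the same interval, against the same untargeted chromosome. In mice, targeting can create a tandem duplication larger than such fragments, with a normal copy beside the mutant. I should suspect that rats allow this too, in which case both digests would have me undercounting normal copies.

I'll wait for the intercross. Correct fragments and a mixed peak cannot prove replacement, whereas homozygotes should lose the normal band and base entirely if it is clean. If none appear, I'll measure dosage by quantitative PCR, since homozygotes with a duplication can pass for heterozygotes. Meanwhile I'll write only "mutation present, fragments consistent with correct targeting".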